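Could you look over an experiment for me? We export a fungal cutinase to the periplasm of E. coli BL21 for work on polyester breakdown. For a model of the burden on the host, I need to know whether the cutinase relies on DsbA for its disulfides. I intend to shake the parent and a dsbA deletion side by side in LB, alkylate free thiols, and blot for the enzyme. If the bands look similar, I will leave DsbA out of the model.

Similar bands from flasks would be too little to justify that. Certain native DsbA substrates, such as OmpA, keep much of their oxidation in an aerated deletion strain, yet fall far below the parent when oxygen is restricted. Air may oxidize them directly, or a backup route tied to aerobic metabolism may do it. That behavior comes from a particular strain background in minimal medium, so treat it as something to test for a cutinase in BL21 and LB.

1. Set up eight cultures. For each strain, use two shaken flasks and two 15 mL screw-cap tubes filled to leave no headspace. The tubes are the essential addition, and the cutinase must be made while the cells are in them.
2. Pour each culture directly into ice-cold trichloroacetic acid to give 10% (w/v). You can work in air from then on.
3. Alkylate all samples alike and blot from a nonreducing gel.
4. Compare deletion with parent in flasks, and then separately in tubes.

If the strains separate further in tubes, with the parent's cutinase still oxidized, retain the tubes in your design and put DsbA in the model.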